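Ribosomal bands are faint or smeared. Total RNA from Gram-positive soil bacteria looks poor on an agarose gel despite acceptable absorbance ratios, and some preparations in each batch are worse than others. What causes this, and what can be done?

The likeliest cause is RNase degradation during harvest or slow lysis, which absorbance ratios cannot detect. Run intact control RNA alongside about 500 ng of each preparation.

- If only the samples smear, snap freeze pellets or use RNAprotect, then bead beat directly in guanidinium buffer, cooling between bursts. Avoid large steel beads, which may shear RNA. Work in small batches, since waiting samples degrade.
- If the control also smears, clean the tank and use fresh buffer. Heat the RNA in formamide loading dye at 70 °C for five minutes, then chill before loading.
- If bands are faint but sharp, DNA may be inflating the reading, or lysis may be poor. Treat with DNase, quantify by fluorescence and cautiously lengthen bead beating.

For persistently difficult strains, bead beat in TRIzol and finish on a column. For Rhodococcus or Gordonia, try gentler lysis instead: 40 mg/mL lysozyme at 37 °C for one hour, then a silica column kit without TRIzol.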